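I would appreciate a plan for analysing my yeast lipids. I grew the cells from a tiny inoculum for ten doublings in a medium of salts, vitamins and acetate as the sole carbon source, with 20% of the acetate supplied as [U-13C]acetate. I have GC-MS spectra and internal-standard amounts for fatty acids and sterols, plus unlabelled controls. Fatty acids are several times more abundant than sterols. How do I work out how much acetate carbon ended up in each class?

Most people would start by calculating 13C enrichment from the spectra and scaling it by the amount of lipid, and here that is right.

That approach runs into trouble when a large pool is filled with scavenged or pre-existing lipid. The tracer is then diluted until its signal disappears into natural background, and 14C is needed to see it. Your medium supplies no lipid, and after ten doublings the inoculum accounts for only about a thousandth of the biomass. Both classes were built from the same acetate, so both should be near 20% labelled, whatever their size.

Correct each compound's isotopologue distribution for natural abundance and for any carbon added during derivatisation, using the unlabelled controls as a check. Calculate its mean excess enrichment, multiply by its moles of carbon, and divide by 0.20 to obtain acetate-derived carbon. Sum the compounds within each class, normalise to cell number, and report the variation among cultures.

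The totals should be close to the carbon content of each class. They describe carbon retained at harvest, and you can report them without a radiolabel experiment.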